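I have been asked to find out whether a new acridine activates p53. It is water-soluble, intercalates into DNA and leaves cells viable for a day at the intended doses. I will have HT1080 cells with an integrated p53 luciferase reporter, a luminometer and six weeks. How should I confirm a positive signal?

Cell death would ordinarily be my first concern, but these doses spare the cells. The harder matter is choosing a confirmation that can fail differently from the original, since otherwise one fault supplies both answers. In killer yeast assays, clearing, death staining and colony counts all miss a change in cell shape, because all ask only about growth or survival.

What could fool both my reporter and the obvious follow-up, qPCR? Each reads promoters packed in nucleosomes. Doxorubicin and other intercalators that destabilize this packing can switch on the reporter without p53, probably by freeing poised promoters, and at least one raises endogenous targets likewise. Two positives could have me crediting p53 wrongly.

Not every lab sees this, so I must test my compound. I'll run both assays in parental cells and pooled p53-knockout clones, confirming protein loss after drug treatment. Bleomycin, which breaks DNA without evicting histones, should activate only the parental reporter. I'll space doses closely, since the response can peak within a threefold range, and normalize to cell number. If knockout abolishes induction, I'll call it p53-dependent. If induction survives, I'll report a p53-independent component.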